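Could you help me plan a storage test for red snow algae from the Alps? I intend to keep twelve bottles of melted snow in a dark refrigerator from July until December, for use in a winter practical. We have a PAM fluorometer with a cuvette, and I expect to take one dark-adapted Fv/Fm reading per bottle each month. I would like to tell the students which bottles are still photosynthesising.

Fv/Fm describes how efficiently photosystem II could work, without testing whether electrons keep flowing under illumination. In mixed communities of Greenland glacier ice algae, five months at 4 °C leaves the ratio near 0.5 although transport cannot be measured. Whether snow algae do likewise is unsettled, so I would start by pairing every reading with a rapid light curve, beginning in July.

Keep the aliquot dark for at least 5 minutes and read Fv/Fm. Then give it nine 20-second light steps. Try 0 to 3,480 µmol photons m⁻² s⁻¹, adjusting the range until it captures the plateau in your fresh material. At each irradiance E, record the fluorescence F and the pulse peak Fm′, and calculate relative electron transport as rETR = 0.5 × E × (Fm′ − F)/Fm′. Compare each bottle's maximum with its July value.

If a curve is flat, first try concentrating the cells and softening the steps. Check it against a filtered blank and active algae diluted to equal raw fluorescence. In December, introduce a bottle as photosynthesising only if it shows measurable transport.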